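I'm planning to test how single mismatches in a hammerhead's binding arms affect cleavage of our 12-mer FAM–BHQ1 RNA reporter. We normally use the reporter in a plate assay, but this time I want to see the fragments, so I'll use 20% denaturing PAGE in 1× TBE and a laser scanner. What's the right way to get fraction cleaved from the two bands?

Most people would start by multiplying the intact band by the fold increase from their plate assay. That can go badly wrong, because this type of reporter can be more than half as bright as its product once it is in a gel. Multiply by seven and a true 50% looks like roughly 20%. Leave the band alone and you get nearer 60%.

Get the multiplier from your gel instead. Take the matched ribozyme's reaction to its plateau and run equal aliquots, including time zero. Assign bands using enzyme-free and dead-ribozyme controls, skip staining and subtract background. Your multiplier f is the product signal gained divided by the intact signal lost. Each lane's answer is then product/(product + f × intact).

Is it guaranteed? No, it's a practical correction that hasn't been proved the best, and it needs a linear scanner response. It does apply whether the gel alters BHQ1 or just stretches the RNA, both of which remain conjecture. Check that a 50:50 mix of intact and fully cut probe, stopped before mixing, reads about half, then use f across your mismatch panel.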